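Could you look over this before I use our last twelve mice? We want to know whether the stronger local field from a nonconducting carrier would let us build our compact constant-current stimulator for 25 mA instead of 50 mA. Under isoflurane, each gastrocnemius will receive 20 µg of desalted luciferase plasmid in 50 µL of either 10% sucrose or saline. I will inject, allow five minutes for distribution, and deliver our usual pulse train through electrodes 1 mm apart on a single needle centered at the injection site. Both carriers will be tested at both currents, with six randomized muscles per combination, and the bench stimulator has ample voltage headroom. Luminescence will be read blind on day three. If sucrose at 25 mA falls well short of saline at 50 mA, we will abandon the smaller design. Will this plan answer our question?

At a fixed current, the local field rises as conductivity falls, so your idea is physically sound. To make up for halving the current, sucrose needs to roughly halve the conductivity around the electrodes. The higher resistance could push a stimulator to its voltage limit, but yours has headroom. Desalting keeps the plasmid from bringing much salt, and 10% sucrose is close to isotonic, so osmotic injury should be small. Six muscles per combination will not resolve subtle differences in luciferase, though randomized, blinded readings should reveal a large shortfall.

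Will the fluid between the electrodes still conduct poorly when you pulse? Small ions diffuse about a millimeter in five minutes. As a sphere, 50 µL would have a radius of roughly 2.3 mm, and its center might stay depleted that long. In muscle, however, the injection spreads in thin layers between fibers, close to salty interstitial fluid and perfused capillaries. Across a tenth of a millimeter, ions return in seconds. Your wait for distribution could therefore erase much of the electrical difference between the carriers.

In that case, you would effectively be comparing 25 mA with 50 mA in similarly conducting tissue. Sucrose at the lower current could fall well short, and you would abandon a design whose premise had hardly been tested. The other two groups would not rescue the interpretation, since similar expression with both carriers could mean either that low conductivity does not help or that it had already disappeared.

I cannot calculate how much contrast would remain, but the risk is too substantial for your last mice. Pulsing sooner may reduce plasmid spread, which should matter little with electrodes only 1 mm apart at the injection site.

Keep your four groups, but pulse within a few seconds of injection, at the same interval for both carriers. Record the voltage during each train, and let poor expression count against the idea only if sucrose really did raise the resistance.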